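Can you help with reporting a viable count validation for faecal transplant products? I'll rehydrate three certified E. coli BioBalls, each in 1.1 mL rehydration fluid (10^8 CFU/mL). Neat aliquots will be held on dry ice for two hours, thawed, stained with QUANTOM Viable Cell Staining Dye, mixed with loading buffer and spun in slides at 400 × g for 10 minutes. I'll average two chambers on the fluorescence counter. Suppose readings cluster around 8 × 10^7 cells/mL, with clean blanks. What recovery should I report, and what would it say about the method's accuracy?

The viable stain depends on cells having enzyme activity and membranes that retain dye, while the BioBall certificate describes colony-forming units after normal rehydration. Dry ice will freeze your aliquots, adding a freeze–thaw cycle that the certified value doesn't cover. Could that matter? Without added cryoprotectant, one cycle can damage roughly tens of percent of E. coli, which is the size and direction of your shortfall. The dissolved BioBall matrix may protect them somewhat, but you can't assume it does so fully.

Report 80% recovery (8 × 10^7 divided by 10^8, using your lot's certified value), described as recovery for the whole procedure, including freezing. That may meet your acceptance limit, but it doesn't establish that the counter reads 20% low. Clean blanks only exclude background counts.

To assess counting accuracy, split each rehydrated BioBall, count one portion immediately and freeze the other. Fresh counts against the certificate estimate the method's bias, and frozen against fresh counts measure the storage loss.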